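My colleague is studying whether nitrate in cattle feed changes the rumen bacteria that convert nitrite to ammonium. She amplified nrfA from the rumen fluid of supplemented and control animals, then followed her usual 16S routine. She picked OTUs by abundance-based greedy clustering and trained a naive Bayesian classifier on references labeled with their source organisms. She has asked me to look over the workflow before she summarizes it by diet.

That routine assumes the gene follows organismal ancestry, which nrfA often does not. Close relatives carry conflicting phylum labels, so support can collapse below Bacteria. She should determine each reference copy's clade on a protein tree, write it before all six ranks (`CladeX_Bacteria` through `CladeX_Genus`), and retrain. A well-supported clade then survives an uncertain phylum. She should also recluster with OptiClust at 97%, since greedy OTUs can lump distinct sequences, costing taxonomic detail and masking diet effects. Better accuracy is unproven, so she should test the new classifier on withheld references.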